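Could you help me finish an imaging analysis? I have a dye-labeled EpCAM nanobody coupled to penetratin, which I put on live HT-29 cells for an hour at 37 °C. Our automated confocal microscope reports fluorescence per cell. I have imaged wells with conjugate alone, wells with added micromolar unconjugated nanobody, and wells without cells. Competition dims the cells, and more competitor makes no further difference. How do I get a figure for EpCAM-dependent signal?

Plan one more plate, containing HT-29 and an EpCAM knockout, each with and without competitor. Keep dosing, timing and microscope settings identical. Report the fluorescence lost per HT-29 cell minus the fluorescence lost per knockout cell.

Free nanobody may compete away some receptor-independent binding of penetratin conjugates, so your present dimming is neither proof of EpCAM binding nor a floor for it. Empty wells and a plateau cannot expose this. The adjustment is unvalidated and draws on sparse radioligand data, but the knockout pair will show whether your probe behaves this way.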